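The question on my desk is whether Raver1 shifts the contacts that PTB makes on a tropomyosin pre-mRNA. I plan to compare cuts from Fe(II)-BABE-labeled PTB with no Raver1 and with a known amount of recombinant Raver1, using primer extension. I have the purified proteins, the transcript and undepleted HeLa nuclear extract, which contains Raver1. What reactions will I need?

If I simply wanted cuts to show up better, I'd try dilute nuclear extract with ATP and creatine phosphate beside the purified reaction. It supports specific PTB cuts on FAS pre-mRNA, with a hint of greater clarity. But this job requires a baseline without Raver1, and my extract would put Raver1 into every tube. However clean those lanes looked, they couldn't supply that baseline.

So I'll check that the PTB variant is active and assemble purified reactions with and without Raver1, using 0.1 µM RNA and 0.9 µM conjugate in both. Each needs a companion containing mock-conjugated, cysteine-free PTB. After binding and chilling, I'll give them 10 minutes on ice with fresh 5 mM ascorbic acid and 0.025% peroxide, then stop them and recover the RNA.

I'll normalize on unchanging bands, divide by the companion lanes and compare the two profiles, repeating any weak cuts. A vanished cut won't prove that PTB has left the RNA. Purified components give me the comparison I need, so I'm using them.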